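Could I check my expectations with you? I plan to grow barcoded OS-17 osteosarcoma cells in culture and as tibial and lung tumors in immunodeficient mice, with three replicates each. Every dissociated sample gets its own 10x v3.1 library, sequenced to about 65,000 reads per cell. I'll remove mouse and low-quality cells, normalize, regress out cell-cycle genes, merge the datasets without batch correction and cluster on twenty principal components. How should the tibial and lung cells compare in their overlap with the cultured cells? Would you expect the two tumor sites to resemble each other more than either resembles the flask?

Let's follow a cell to the droplet. In the flask, it has abundant oxygen, glucose and serum, then spends a few minutes being detached. In either tumor, it has spent weeks adapting to matrix, host cells and limited nutrients. It then loses its blood supply, gets minced and, with a typical protocol, sits in warm enzymes for perhaps 30 to 60 minutes.

That is long enough to induce FOS, JUN, EGR1 and heat-shock genes in cells that still pass our quality filters. Both tumor types would share this response, exaggerating their resemblance. To create the whole pattern, though, it would have to outweigh weeks of adaptation across many metabolic and matrix genes. Most of those transcripts last for hours, so the original state should largely survive. We can keep digestion short and matched, hold suspensions cold, and check the result with dissociation genes excluded.

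We might also worry that separate libraries will separate the cells for technical reasons. With one cell line, one chemistry and similar depth, those shifts are usually modest beside the change from plastic to tissue. Our three replicates will show their size, provided we don't process each condition on its own day. Batch correction could erase the differences we want, so merging without it is reasonable.

So yes, we should expect the two tumor sites to resemble each other more than either resembles the flask, while keeping distinct site-specific states. Both should overlap only modestly with culture. Tibial cells may overlap somewhat more, since lung colonization imposes a tighter bottleneck and a foreign tissue, but that ranking is a weak prediction. We should judge it from replicate-level expression profiles and distances in principal component space, since gaps on a UMAP are unreliable, and be cautious about any shared cluster defined mainly by immediate-early genes.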